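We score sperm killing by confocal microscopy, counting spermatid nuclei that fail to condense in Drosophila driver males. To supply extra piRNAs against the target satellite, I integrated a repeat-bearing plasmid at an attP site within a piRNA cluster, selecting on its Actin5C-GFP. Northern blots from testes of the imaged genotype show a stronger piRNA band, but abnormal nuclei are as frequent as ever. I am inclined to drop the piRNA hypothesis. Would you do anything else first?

I would retest without Actin5C-GFP. A strong promoter inside a cluster may produce RNAs that brighten a blot without functioning. The precedent is a single, different construct, so let your own comparison decide. Edit out the promoter and GFP, or rebuild with loxP flanks and excise them, then confirm the repeats by PCR. Repeat the imaging and blots on parental, marked, and marker-free males of matched background, judging by the last. Also raise the RNAs from the endogenous satellite. Before crediting a Kipferl knockout with that, demonstrate the increase by replicated small RNA sequencing of testes from the genotype you image.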